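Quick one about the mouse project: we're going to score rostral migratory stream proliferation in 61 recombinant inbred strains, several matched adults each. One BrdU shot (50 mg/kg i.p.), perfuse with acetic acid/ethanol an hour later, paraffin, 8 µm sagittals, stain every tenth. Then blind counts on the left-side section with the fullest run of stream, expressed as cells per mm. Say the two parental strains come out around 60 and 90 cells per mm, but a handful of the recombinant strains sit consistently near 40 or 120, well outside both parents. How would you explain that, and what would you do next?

The first thing I'd ask is whether one 8 µm section can fairly represent a curved, three-dimensional stream. A cut through its edge will give fewer cells per mm than one through its core, so section choice will add scatter between animals. But you're applying the same selection rule throughout, correcting for length and counting blind. For chance cuts to explain these strains, several mice of one strain would all have to be cut unfavourably, and several of another all favourably, enough to open a threefold gap. With the animals agreeing within strains, that's very unlikely, so I'd treat the differences as real.

Nor is it surprising for recombinants to exceed their parents. If several loci affect the trait, the parent at 60 can carry some alleles that raise it, and the parent at 90 some that lower it. Recombination and inbreeding fix new combinations, so strains that collect mostly increasing alleles land near 120, and those with mostly decreasing alleles land near 40. Additive effects are enough, although interactions between loci could contribute. With a one-hour pulse, labelled cells have had little time to migrate or die, so you're essentially mapping the local abundance of S-phase cells.

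Next I'd estimate heritability from the variation within and between strains, then run interval mapping on all 61 strain means, with a genome-wide threshold set by permutation. Keep the middling strains in, since they carry information too. Look at the direction of each allele's effect, because you'd predict at least one locus where the low parent supplies the increasing allele, although this panel may only detect the larger effects. Then prioritise genes under any peak by parental sequence differences and expression in the stream.

This is transgressive segregation of a polygenic trait, and the next step is QTL mapping.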